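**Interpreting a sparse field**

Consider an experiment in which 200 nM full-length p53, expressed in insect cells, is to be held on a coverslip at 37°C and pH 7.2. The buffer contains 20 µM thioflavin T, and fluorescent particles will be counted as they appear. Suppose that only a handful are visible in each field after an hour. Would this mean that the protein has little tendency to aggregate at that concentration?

Such a count would not establish that the protein resists aggregation. For this form of p53 in dilute solution, 10 or 20 µM ThT present during assembly reduces the aggregation detected. The dye might impede growth or make existing particles harder to see, but in either case the count is an underestimate. By contrast, 1 µM makes single aggregates visible without significantly affecting their formation. The experiment should be repeated with fresh protein and 1 µM ThT, and the extent of aggregation judged from those images.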